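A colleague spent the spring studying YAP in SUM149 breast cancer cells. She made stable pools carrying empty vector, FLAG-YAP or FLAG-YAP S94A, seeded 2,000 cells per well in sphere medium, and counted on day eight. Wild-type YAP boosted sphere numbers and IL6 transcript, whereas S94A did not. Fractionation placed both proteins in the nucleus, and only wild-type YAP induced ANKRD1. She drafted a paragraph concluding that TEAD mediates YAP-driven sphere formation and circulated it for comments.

The work shows that the region around serine 94 is required, and the paragraph should stop there for now. S94A reduces YAP's association with serum response factor (SRF) as well as TEAD. In basal-type mammary cells, the mutant can be inactive even though lowering TEAD enhances both spheres and IL6, so the draft could have TEAD's role backwards. Her fractionation and ANKRD1 controls would look the same either way.

The essential addition is to deplete TEAD while leaving YAP intact.

1. She should measure the four TEAD transcripts and use stable shRNA against all those expressed.
2. She should combine vector and wild-type YAP with control and TEAD hairpins, ideally adding SRF hairpins. The SRF mechanism has little independent support and may not apply to this line. Hyperactive YAP is unsuitable because anchorage-independent growth can inflate counts.
3. Before interpreting anything, she must see CYR61 and ANKRD1 go down. CTGF is no substitute, as SRF also regulates it.
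4. For each readout, she should subtract vector from YAP within each hairpin background and divide the knockdown effect by the control effect. Plotting raw values will expose any change in baseline.
5. She should add back hairpin-resistant TEAD to establish specificity, with forms unable to bind DNA or YAP to probe the transcriptional complex. IL6 and spheres may respond differently.

A ratio close to zero in healthy cultures would justify her conclusion. A middling ratio would suggest partial dependence or insufficient knockdown. A ratio around or beyond one would count against her conclusion, without excluding a role for leftover TEAD.

In that last case, she should run target-set enrichment on genes induced within hours of YAP activation and deplete each nominated factor. A convincing partner would associate less with S94A, and its loss would lower YAP occupancy at target promoters. Co-immunoprecipitation alone would not demonstrate direct contact.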